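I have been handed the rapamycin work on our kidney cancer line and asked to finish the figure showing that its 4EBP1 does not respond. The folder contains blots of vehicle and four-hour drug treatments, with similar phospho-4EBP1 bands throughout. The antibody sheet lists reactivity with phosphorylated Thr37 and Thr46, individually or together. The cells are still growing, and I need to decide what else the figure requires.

What would I see if rapamycin left one phosphate where there had been two? The antibody would still bind, so rising single form could conceal falling double form. I cannot claim resistance yet.

I'll grow SILAC cultures, give heavy cells rapamycin and light cells vehicle, mix equal protein, and digest with both sites kept on one peptide. That same antibody can then fish out the peptide for mass spectrometry. I need a separate heavy/light ratio for each form, divided by the ratio for an unmodified 4EBP1 peptide. Both belong in the figure.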